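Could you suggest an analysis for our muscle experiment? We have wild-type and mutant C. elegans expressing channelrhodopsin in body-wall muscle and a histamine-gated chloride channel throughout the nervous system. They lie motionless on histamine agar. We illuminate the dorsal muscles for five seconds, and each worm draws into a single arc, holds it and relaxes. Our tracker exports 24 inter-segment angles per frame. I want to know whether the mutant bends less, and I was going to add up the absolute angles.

A crawling worm's posture contains both a travelling wave and turning bends, and one tends to grow as the other shrinks. A real change can therefore disappear from summed angles. For crawling animals, I would reconstruct the wave from the first two principal components of posture and measure it separately from the remainder.

Your worms lie still and then hold one arc. They have no travelling wave to trade against that arc, so your sum measures what you want. Go ahead with it.

1. Check the tracked midlines, especially at the deepest bends.
2. Calculate B = Σ|θᵢ| over the 24 angles in each frame.
3. For each pulse, subtract mean B just before illumination from mean B during the hold. Use the same windows and light intensity for both strains.
4. Average the pulses within each worm, then compare strains with worms as the replicates.
5. Include animals raised without retinal to check for responses to light alone.

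Report the difference between strains with its confidence interval.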